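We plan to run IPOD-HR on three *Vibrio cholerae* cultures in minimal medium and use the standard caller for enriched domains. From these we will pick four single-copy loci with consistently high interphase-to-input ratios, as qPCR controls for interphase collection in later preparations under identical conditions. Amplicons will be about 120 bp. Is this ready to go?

Best answer: You are keeping one fraction and looking only at what accumulates there, which can give a skewed picture when some targets go elsewhere. In this species, AT-rich DNA associated with the silencer H-NS often scores negative, probably because it partitions away from the interphase. Anyone mapping silenced DNA would need to call both signs and verify the troughs before RNA polymerase subtraction.

For that omission to mislead, though, your conclusion must extend to the omitted DNA. You only want four loci that reliably reach the interphase. Your caller may well miss many H-NS domains, but a depleted region could never qualify as one of those controls, so finding it would not change your selection.

Go ahead with ordinary positive calling, take four strong single-copy domains shared by all three cultures, and design your amplicons within them.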